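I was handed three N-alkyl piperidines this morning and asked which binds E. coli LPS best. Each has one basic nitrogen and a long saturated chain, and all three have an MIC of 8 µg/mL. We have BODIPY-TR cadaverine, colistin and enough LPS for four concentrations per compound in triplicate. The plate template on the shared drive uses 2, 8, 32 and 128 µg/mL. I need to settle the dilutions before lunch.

I will change the doses to 1, 2, 4 and 8 µg/mL, ending at the MIC. Amphiphiles like these can displace plenty of probe at a quarter of the MIC, yet lose fluorescence from around twice it, even below their critical micelle concentration. Mixed micelles with LPS probably quench the released dye. The template's 32 and 128 µg/mL could therefore read falsely low while an LPS-free control looked fine.

That window is thinly supported and the mechanism is unproven, so I will first take one piperidine up to 32 µg/mL, using the same LPS, probe, buffer and incubation time as the main plate. An early peak moves my series down, while a small, climbing response earns further doublings.

My response will be 100 × (F − F0)/(Fref − F0), with F from the sample, F0 from LPS plus probe, and Fref from adding 60 µg/mL colistin. Drops exceeding replicate error get reported but not fitted, and no peak counts as saturation. I will rank the three at equal molarity where all are still rising.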